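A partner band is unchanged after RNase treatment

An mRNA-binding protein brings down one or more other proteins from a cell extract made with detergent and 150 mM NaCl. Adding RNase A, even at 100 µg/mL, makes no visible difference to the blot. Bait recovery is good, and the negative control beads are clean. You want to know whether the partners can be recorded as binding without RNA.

Look at the salt concentration in which the enzyme had to work. Some messenger ribonucleoproteins resist digestion at 150 mM NaCl, probably because they are too tightly packed. An unchanged band can therefore reflect either a protein contact or RNA that was never cut. The remedy is to raise the salt during digestion, which harsher washes afterward cannot replace.

1. Make fresh extract in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors, and pre-clear it.
2. Dispense 900 µL into each of six tubes. Add 5 M NaCl at 3 µL to two, 63 µL to two and 93 µL to two. At a final 1 mL, these contain 150, 450 and 600 mM.
3. Give one tube at each level RNase A to 100 µg/mL, and give its twin buffer. Never omit the twins, since salt can remove partners by itself.
4. Incubate them together. Try 25 °C for 30 minutes, then refine this unvalidated setting by assaying leftover RNA, as salt affects the enzyme too.
5. Capture the bait, use one wash protocol throughout, and blot.
6. Divide partner/bait in each digested tube by partner/bait in its twin. Collect about four independent repeats.

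Give most weight to the saltiest pair whose control still contains the partner.

| Observation | Reading |
|---|---|
| RNase releases it only at high salt. | A shielded RNA links it to the bait. |
| RNase releases it at every level. | An exposed RNA links it. |
| Salt removes it without RNase. | This pair is uninformative, so try an intermediate level. |
| It persists everywhere. | Protein-mediated binding is likely, especially if another partner leaves, but it may be indirect. |

Retest stubborn PABP with RNase I, because poly(A) is a poor substrate for RNase A. The packing explanation is inferred from limited evidence, and no universal salt threshold is known. For a separate check, run low-salt and high-salt digests on sucrose gradients, where freed bait should shift to lighter fractions.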